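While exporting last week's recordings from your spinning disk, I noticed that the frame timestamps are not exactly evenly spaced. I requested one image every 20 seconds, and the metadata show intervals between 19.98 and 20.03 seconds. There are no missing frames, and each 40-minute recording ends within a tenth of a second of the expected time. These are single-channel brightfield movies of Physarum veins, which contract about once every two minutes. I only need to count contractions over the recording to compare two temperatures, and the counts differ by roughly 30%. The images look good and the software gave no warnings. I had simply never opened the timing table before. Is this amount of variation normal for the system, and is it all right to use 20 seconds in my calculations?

Yes, that is normal timing jitter from the software and camera, and using 20 seconds is fine. Your largest deviation is 0.03 seconds, or 0.15% of one interval, and the end times show that it isn't accumulating. With about six frames per contraction, you have enough to count them reliably, and the jitter is far too small to affect a 30% difference. Just divide each count by 40 minutes to get the contraction frequency.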